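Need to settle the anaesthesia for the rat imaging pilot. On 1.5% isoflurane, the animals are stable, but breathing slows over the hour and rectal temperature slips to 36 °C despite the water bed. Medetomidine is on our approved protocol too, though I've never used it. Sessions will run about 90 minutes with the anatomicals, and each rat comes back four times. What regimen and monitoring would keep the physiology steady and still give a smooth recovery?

I'd use medetomidine with low-dose isoflurane, which depresses breathing less and preserves functional connectivity better. Confirm that your protocol covers the combination and reversal.

Induce with 4% isoflurane and position at 2%, in about 30% oxygen. Give 0.05 mg/kg medetomidine subcutaneously, then start 0.1 mg/kg/h subcutaneously 15 minutes later, tapering isoflurane to 0.5%. Halve both doses for dexmedetomidine. Run anatomicals first, and start functional scans about 40 minutes after the bolus at every visit.

Hold temperature at 37 to 37.5 °C with feedback-controlled warm air, and warm from induction onwards. Apply eye ointment, and log breathing, pulse and saturation every five minutes. Expect roughly 50 to 80 breaths and 200 to 300 beats per minute, with saturation above 95%. Bradycardia is normal, but if breathing keeps slowing, reduce the isoflurane. Fast, irregular breathing usually means the rat is lightening.

Afterwards, give 0.25 mg/kg atipamezole subcutaneously and about 10 ml/kg warm saline, because medetomidine causes marked diuresis (put a pad underneath). Keep the rat warm until walking, check later for resedation, and space sessions about a week apart.

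Rehearse a full session on the bench with your vet first. If you only need structural images, isoflurane alone at 1.2 to 1.5% with better warming is simpler.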